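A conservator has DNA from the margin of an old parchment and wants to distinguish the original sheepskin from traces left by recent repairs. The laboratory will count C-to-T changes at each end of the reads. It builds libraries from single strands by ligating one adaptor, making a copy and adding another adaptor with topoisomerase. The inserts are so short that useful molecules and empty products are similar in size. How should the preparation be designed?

Start with the signal. Cytosine deaminates to uracil, especially near fragment ends, and uracil is read as thymine. Single-stranded libraries should consequently show C-to-T at both ends.

Next, follow the strands. Topoisomerase joins the second adaptor to the original, while the copy acquires that end only during fill-in. Until then, it depends on a uracil-bearing strand.

Now suppose we remove empty dimers by digesting a uracil-containing adaptor with uracil-DNA glycosylase and APE 1. Damaged originals get cut too, before their copies are complete. This predicts lost signal, though not its unexplained asymmetry: limited evidence indicates that 3′ C-to-T disappears while 5′ damage, yield and mapping seem normal.

It follows that dimer control must spare uracil. Replace the first adaptor's uracil with an abasic dSpacer and use neither enzyme. Ligate this HPLC-purified, 5′-phosphorylated adaptor, copy with Taq, attach the second adaptor and purify. Fill in for five minutes at 72°C, then amplify with a uracil-tolerant polymerase.

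Finally, verify both terminal rises, and run a blank and dilutions, because suppression weakens at very low input.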